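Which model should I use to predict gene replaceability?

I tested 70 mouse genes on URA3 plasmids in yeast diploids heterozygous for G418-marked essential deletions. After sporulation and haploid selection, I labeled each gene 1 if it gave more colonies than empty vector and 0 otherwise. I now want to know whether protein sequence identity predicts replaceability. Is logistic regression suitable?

Yes, but verify your zeros first. Selection plating can miss about a third of true rescues, including partial ones, so your model could be learning detectability. Dissect tetrads for every zero on nonselective medium, with empty-vector and native controls, even where the native gene plated well. Wait a week. Relabel genes whose small or third survivors repeatedly resist G418, grow without uracil, and fail on 5-FOA. Keep a zero only if both controls behave and no rescue accompanies about fifteen plasmid-bearing wild-type spores. Findings differ among labs, so check how many labels flip before fitting.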